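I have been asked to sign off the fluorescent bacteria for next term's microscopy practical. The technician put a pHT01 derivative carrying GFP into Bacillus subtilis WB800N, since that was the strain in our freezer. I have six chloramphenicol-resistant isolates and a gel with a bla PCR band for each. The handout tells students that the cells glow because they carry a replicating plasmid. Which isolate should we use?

I should remake these in a host without vector remnants, such as KO7, or else see the free plasmid on a gel before approving any isolate.

My reason is that WB800N, like its parent WB800, has an old pBR322-derived plasmid in its chromosome at ispA. That DNA includes bla, the ColE1 origin, much of tetA, and cat, which neo interrupts in WB800N. The technician should therefore get the same band from cells that never met our vector. The shared sequence also lets the vector recombine into the chromosome, so a cell could resist chloramphenicol, and even glow, with no replicating plasmid.

If we keep these isolates, I will restreak them and miniprep them alongside untransformed WB800N, starting with 1 mg/mL lysozyme for 30 minutes at 37 °C. Then I will run uncut and digested samples next to the original GFP construct. An isolate goes into the class stocks only if it shows free plasmid and every predicted fragment, with neither appearing in the host lanes.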